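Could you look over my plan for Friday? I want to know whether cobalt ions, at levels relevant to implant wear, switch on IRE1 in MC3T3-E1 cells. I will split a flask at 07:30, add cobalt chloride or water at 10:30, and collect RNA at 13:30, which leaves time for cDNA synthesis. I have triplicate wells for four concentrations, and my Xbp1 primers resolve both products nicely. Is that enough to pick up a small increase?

The replication is reasonable, but move the split to Thursday at 07:30. Your present harvest comes six hours after plating, just when these cells show their greatest Xbp1 splicing from being passaged. It accompanies spreading, occurs even when trypsin is omitted, and takes up to a day to clear. Your water controls would already have an obvious spliced band, which could mask a small cobalt effect. Subtracting them is unreliable because the two responses may not add.

On Wednesday, seed a sparse reference well and leave it alone. On Thursday, seed all experimental wells on the same plastic, allowing for about one doubling a day so that they stay subconfluent. Record the time.

On Friday, start a positive control with 2 mM DTT at 07:30, add cobalt or water at 10:30, and collect everything at 13:30. Compute spliced signal over total signal for each lane, and give the control values along with the fold changes. If the water wells exceed Wednesday's reference, repeat with a longer recovery.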